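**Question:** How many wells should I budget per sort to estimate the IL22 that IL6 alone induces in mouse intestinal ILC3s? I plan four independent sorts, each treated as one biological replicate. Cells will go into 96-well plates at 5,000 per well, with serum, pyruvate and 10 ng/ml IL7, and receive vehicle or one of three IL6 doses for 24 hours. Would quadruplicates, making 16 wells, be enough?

**Best answer:** People will warn you about pseudoreplication, but you're already counting sorts as your replicates.

The well count depends more on a factor you never vary. If a fixed ingredient interacts with the treatment, every replicate inherits the same bias, and repetition merely narrows the error bars around it.

For you, that ingredient is IL7. Treated minus vehicle would include any boost it gives IL6, leaving you with a precise overestimate.

IL7 can be nearly inactive on IL22 alone and yet synergize with IL6. That is established in a lymphoma line and remains an open question in ILC3s, so budget 40 wells. Wash the cells and set up five conditions: 0, 1, 10 and 50 ng/ml IL6, and 10 ng/ml IL23 as a positive control. Run each in quadruplicate with and without IL7.

Within each sort, IL6 minus vehicle in the IL7-free arm is your estimate. Subtract that from the corresponding difference with IL7 to get the interaction. Redo both per viable cell, and check that deprived cells still answer IL23. If a sort yields too few cells, sacrifice an IL6 dose and keep both arms.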